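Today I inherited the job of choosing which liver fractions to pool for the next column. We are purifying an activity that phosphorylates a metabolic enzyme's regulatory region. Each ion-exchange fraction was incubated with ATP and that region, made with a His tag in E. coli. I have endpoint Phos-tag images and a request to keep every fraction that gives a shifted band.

That rule works only if the substrate starts unshifted, and nothing here shows that it does. E. coli can phosphorylate a protein with no kinase domain. If it did, inactive fractions would look positive, and I would pool away the separation we just achieved. Little is known about how common this is, so I need to see our stock.

I will run it with and without phosphatase on Phos-tag and ordinary gels. If there is a phosphatase-sensitive band specific to Phos-tag, I will treat the batch with untagged alkaline phosphatase, repurify on Ni-NTA, dialyze into kinase buffer without phosphate or EDTA, and recheck. Repurifying matters because carried-over phosphatase could hide an active fraction. I will save some untreated stock in case our kinase needs a priming phosphate.

Then I will reassay with one batch, including buffer-only and time-zero controls. With f = slow/(slow + fast), I will plot f(end) − f(zero) against fraction number and pool the peak of that curve.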